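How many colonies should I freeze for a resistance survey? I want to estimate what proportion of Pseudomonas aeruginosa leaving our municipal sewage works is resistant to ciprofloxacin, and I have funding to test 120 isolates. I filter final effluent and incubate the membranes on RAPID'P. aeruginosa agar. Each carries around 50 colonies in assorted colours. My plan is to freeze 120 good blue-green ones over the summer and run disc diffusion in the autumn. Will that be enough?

The detail that matters is your choice of blue-green colonies from effluent. Purely blue or green colonies there are mostly other organisms, while most real P. aeruginosa are brown-tinged. Your resistance figure could largely describe the wrong species.

Incubate at 41.5 °C for 21 ± 3 hours and use membranes with 10–80 colonies. Pick across blue, green, brown and mixed shades. Because growth on a filter does not prove growth on the agar itself, restreak every pick directly on RAPID'P. aeruginosa agar, up to eight per plate, and incubate as before. Keep those that return in a target colour. About a quarter will fail to grow, but nearly all true P. aeruginosa survive this cheap screen.

Allow 1.5 picks per isolate, so take 180. Expect around 135 to regrow and around 120 to be P. aeruginosa. Identify the survivors by MALDI-TOF before freezing, since some impostors persist.

These yields rest on limited evidence, so identify your first batch promptly and adjust your picking while you can still sample.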